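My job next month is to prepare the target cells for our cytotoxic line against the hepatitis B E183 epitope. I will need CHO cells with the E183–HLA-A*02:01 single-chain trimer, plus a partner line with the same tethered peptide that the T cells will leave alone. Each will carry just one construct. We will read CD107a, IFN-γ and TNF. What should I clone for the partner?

The usual move is K66A, but that trimer still activates an E183-specific line on CHO cells, so I could be building a second agonist. Picking any nearby helix residue will not do either, since R65A, E154K and Q155K, among others, leave activity. V152E abolishes that line's activation and silences an unrelated receptor too. Our line may use different receptors for the same epitope, so I still need to see it work here.

I will put V152E into the E183 trimer, counting along the mature heavy chain. After transient transfection, I will stain total surface HLA-A2 and match the mutant to wild type, because silence from a dimmer target would prove little. Then I will run a three-hour coculture with wild-type, mutant and untransfected cells.

I want all three markers up with wild type and at untransfected levels with the mutant. Any leftover response sends me to other helix substitutions. If there is none, I will make stable V152E clones, retest them and hand them over.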